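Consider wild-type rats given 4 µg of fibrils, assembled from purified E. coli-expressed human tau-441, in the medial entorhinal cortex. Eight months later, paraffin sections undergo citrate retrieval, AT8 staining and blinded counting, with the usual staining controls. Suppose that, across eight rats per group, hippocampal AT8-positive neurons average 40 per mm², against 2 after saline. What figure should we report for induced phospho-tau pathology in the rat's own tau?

We first need to know whose tau the antibody is detecting. AT8 recognises tau phosphorylated at Ser202 and Thr205, an epitope shared by the human and rat proteins, so we might wonder whether we are counting the material we injected. Tau expressed in E. coli lacks these phosphates, however, and assembling it into fibrils does not add them. The inoculum is therefore AT8-negative when it enters the brain.

For it to account for our counts, it would have to reach many hippocampal neurons, become phosphorylated there and persist in stainable amounts for eight months. Some fibrils will be taken up and transported, but we gave a single dose of only 4 µg, at a different site, and it has been subject to degradation and clearance ever since. Wild-type rats cannot make more human tau. Any surviving traces are a very unlikely source of staining that fills neuronal cell bodies, whereas those neurons continually make rat tau that can be recruited and phosphorylated. The hippocampus also receives direct entorhinal projections, making it an expected site for induced pathology.

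We can thus attribute the signal to the rats' own tau. The saline group supplies the background from age, surgery and staining, and blinded counting protects the comparison. Subtracting its mean of 2 from the fibril group's 40 gives the induced component. We should show both group means and calculate a confidence interval from the variation between animals, treating each of the eight rats per group as one observation.

We should report an induced increase of about 38 AT8-positive neurons per mm² of hippocampus at eight months, from 40 after fibrils against 2 after saline.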